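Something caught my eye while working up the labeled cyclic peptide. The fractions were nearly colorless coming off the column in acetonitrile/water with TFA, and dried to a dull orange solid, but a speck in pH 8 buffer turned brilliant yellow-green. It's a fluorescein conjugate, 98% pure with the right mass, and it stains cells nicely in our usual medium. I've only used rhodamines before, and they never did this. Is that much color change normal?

Yes, that's completely normal for fluorescein, and with the right mass, 98% purity and good staining, you have nothing to fix.

Fluorescein's color depends strongly on pH. In acidic acetonitrile/water it is protonated and absorbs visible light much more weakly, with some in a colorless, closed lactone form. The dried solid is typically yellow to orange and looks dull because tightly packed dye molecules quench one another. At pH 8 you get the dianion, which absorbs strongly near 495 nm and emits near 520 nm, giving that brilliant yellow-green. The change is reversible. Common rhodamines stay in their colored form across this pH range, which is why you haven't seen it before.

The main practical consequence is that you should measure concentration in mildly basic buffer. Dilute an aliquot to pH 9, read the maximum near 495 nm, and use your dye supplier's extinction coefficient, usually about 70,000 to 80,000 per molar per centimeter. A reading in HPLC eluent would badly underestimate it. Residual TFA can also acidify an unbuffered stock, so a pale solution in water doesn't mean you've lost material. On future purifications, monitor around 440 nm alongside 220 nm, and trust the trace when choosing fractions, since nearly colorless ones can hold plenty of product.

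For cell work, remember that the relevant pKa is about 6.4. The dye is bright at pH 7.4 but dims considerably in endosomes and lysosomes, so it can underreport uptake. If you need to quantify that, Alexa Fluor 488 or one of your rhodamines would be a better label. Fluorescein also bleaches faster than you're used to, so keep exposures short and store aliquots frozen in the dark.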